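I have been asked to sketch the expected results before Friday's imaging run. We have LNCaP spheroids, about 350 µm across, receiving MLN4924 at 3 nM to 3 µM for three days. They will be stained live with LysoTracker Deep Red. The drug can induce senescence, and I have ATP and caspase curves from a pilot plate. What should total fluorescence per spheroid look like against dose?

Senescence tempts me to draw a hump, but this dye collects in the living outer layers, so its total reports how much viable tissue there is. Arrest brightens that tissue only slightly while leaving the spheroid smaller than controls. I will therefore draw a falling curve, starting at 100% of vehicle, with its midpoint at the pilot's ATP EC50. Using the caspase curve could put the drop severalfold too high in dose. The evidence covers few models and short treatments, so I will check against ATP in Friday's wells.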